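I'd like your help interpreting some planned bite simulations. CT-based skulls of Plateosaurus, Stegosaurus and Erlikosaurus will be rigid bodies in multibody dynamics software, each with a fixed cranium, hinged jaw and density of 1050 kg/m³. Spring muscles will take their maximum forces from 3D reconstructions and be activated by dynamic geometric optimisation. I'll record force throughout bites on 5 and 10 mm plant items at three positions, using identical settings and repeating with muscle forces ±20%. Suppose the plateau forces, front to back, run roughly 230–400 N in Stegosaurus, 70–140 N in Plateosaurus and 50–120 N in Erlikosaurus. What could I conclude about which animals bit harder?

Once a hinged jaw stops against food, bite force is set by the balance of moments: each muscle's force times its moment arm, summed and divided by the bite point's lever arm. Inertia and contact settings can distort the initial impact, but those transients have died away at the plateau. With the muscles driven to their maxima, a static lever calculation on the same anatomy should give much the same result. Any remaining activation effect would have to favour one animal roughly threefold under identical settings to erase the main gap, which is implausible.

You could conclude that Stegosaurus bit hardest, at about three times the force of Plateosaurus and three to five times that of Erlikosaurus. Even weakened by 20%, it gives 184–320 N, against 84–168 N for a strengthened Plateosaurus.

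Plateosaurus comes out slightly above Erlikosaurus, but their sensitivity ranges overlap, at 56–84 versus 40–60 N in front and 112–168 versus 96–144 N at the back. Describe those two as having broadly similar, much weaker bites.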